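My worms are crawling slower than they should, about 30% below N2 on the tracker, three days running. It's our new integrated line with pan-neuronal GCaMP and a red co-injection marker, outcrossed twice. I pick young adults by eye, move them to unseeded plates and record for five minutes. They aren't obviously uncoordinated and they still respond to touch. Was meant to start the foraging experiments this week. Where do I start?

Start with the line itself. Pan-neuronal GCaMP can slow worms by buffering calcium, and two outcrosses can leave mutations from integration. The insertion site or marker could also contribute.

Begin another four outcrosses to your N2 now, recovering transgenic and non-transgenic homozygous siblings. Meanwhile, track the parental array line, an independent integrant and a marker-only line, if available. Pick L4s the day before, since slower development can fool staging by eye, and standardise the time after transfer.

If outcrossing restores speed, it was background. Slowness in only this integrant after outcrossing suggests the insertion, across GCaMP lines suggests the sensor, and in marker-only worms suggests the marker.

Hold the main foraging experiments until you know, because speed will confound them. If it's the sensor, use a dimmer line or a narrower promoter.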